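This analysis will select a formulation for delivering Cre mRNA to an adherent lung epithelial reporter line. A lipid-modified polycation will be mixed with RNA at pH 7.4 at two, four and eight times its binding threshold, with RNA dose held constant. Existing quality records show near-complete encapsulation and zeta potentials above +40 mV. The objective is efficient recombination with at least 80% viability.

Complexes of this kind can bind all their RNA and carry a high positive charge yet still aggregate at low polymer ratios. The lowest ratio may consequently transfect most strongly and kill the most cells. We will therefore make no assumption that viability falls steadily with added polymer.

Diameter will be analyzed first, measured at the end of complexation and again in medium. Preparations near or above one micron will be flagged as potentially toxic, regardless of their other quality results.

Each flagged ratio will be remade at pH 5.4 with polymer and RNA doses unchanged. The main comparison will be diameter and viability between the two mixing conditions, supported by buffer-only and polymer-only controls. Aggregation will be considered implicated if diameter decreases and viability recovers.

Because pH may alter more than size and the settling mechanism is unproven, we will also image labeled RNA at 4, 8 and 24 hours. Large puncta and early uptake will count as support for settling.

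We will select by recombination among dispersed preparations meeting the viability target, trying higher ratios before adopting acidic mixing, which can weaken delivery.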